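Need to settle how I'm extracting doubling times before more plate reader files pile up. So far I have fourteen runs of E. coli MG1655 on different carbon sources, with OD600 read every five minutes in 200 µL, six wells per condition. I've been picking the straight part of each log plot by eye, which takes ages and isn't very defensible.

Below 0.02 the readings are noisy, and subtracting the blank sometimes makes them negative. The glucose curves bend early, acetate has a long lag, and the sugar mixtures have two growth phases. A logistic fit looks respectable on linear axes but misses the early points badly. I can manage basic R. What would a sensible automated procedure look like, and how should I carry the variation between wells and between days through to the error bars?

Use a sliding-window regression on log OD, which automates what you do by eye without assuming a curve shape.

1. Subtract each run's median blank for that medium. Keep readings from when corrected OD stays above 0.02, which removes the negatives.
2. Fit ln(OD) against time in rolling windows, using zoo::rollapply and lm. Start with 9 points for glucose and 25 for acetate, between OD 0.02 and about 0.15.
3. Take the steepest window with R² above 0.98, then refit across adjoining windows within 95% of that slope. Doubling time is ln(2)/slope.
4. For mixtures, split at the dip in rolling slope and fit each phase separately. Raise the OD ceiling for the second, treating its rate as apparent because oxygen may be limiting.
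5. Plot every fit for inspection, and check that modest changes to window and limits barely move the results.

Average the six wells' slopes to give one value per condition per day. Calculate the mean and 95% t interval across days, then convert both to doubling times. Your n is the number of independent days, ideally at least three, so show those points. For comparisons, fit the well-level rates in lme4 with `rate ~ condition + (1|day) + (1|day:condition)`.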